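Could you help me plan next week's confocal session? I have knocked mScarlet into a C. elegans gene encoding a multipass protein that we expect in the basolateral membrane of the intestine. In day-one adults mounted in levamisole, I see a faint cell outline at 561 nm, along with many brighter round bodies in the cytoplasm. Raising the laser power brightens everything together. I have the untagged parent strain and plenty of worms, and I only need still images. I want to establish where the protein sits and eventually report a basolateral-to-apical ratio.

Those bodies are probably autofluorescent gut granules, which more laser power will only excite further. I would fix the worms briefly in 95°C water. You might expect that to destroy mScarlet, but it nearly eliminates gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally stay bright and in place. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters fare poorly, so image any such companion markers live.

Treat these handling details as starting points.

1. Set aside live worms from both strains. Rinse the rest in S medium and leave each strain in a minimal volume in a 1.7 ml polypropylene tube. Omit levamisole, which can elongate nuclei during fixation.
2. Add about 1 ml of water preheated to 95°C. Try exposures from a few seconds to a minute, and adopt the shortest that clears the granule signal.
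3. Cool promptly, let the worms settle, and return them to S medium.
4. Mount them on a grooved 10% agar pad cut smaller than the coverslip, and seal with beeswax. Spares keep for about six months at 4°C with sodium azide.
5. On the same day, image fixed worms and live siblings of both strains, using 3 mM levamisole for the live ones. Keep acquisition and display settings identical.
6. From mean intestinal intensities in untagged worms, calculate (fixed − background)/(live − background). This remaining fraction should be far below one.
7. In tagged worms, compare brightness and pattern in granule-free regions. A reporter can stay bright yet lose its organization, in which case you should return to live imaging.

Do not skip these checks, because the evidence is limited to paired images and the mechanism is unknown. Heat also rounds the ribbon-like lumen into a tube, which could bias your ratio. Such ratios have not been validated after fixation, so use matched optical sections and check against live animals.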